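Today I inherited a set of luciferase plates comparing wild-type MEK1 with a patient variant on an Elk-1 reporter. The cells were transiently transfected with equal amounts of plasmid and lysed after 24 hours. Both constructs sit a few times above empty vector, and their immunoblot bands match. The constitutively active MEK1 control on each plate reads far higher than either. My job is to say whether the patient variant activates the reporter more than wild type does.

Two active, overexpressed proteins looking alike after a day makes me ask whether they have both run into the assay's upper limit. When that happens, the weaker one catches up, and I would have to harvest at around 9 hours or cut the plasmid dose to separate them.

Here, though, the constitutively active control goes far higher through the same pathway, in the same cells, at the same hour. My two constructs are well below the limit and clearly above baseline. Extra activity had room to show, so I can use these plates as they are.

I will divide each construct's signal by its plate's empty-vector signal, then divide variant induction by wild-type induction within each independent transfection. I will summarize those ratios on a log scale with a confidence interval. The matching bands already address abundance. If the interval is narrow and includes one, I will report no detectable increase for this reporter and cell line, stating the dose and the 24-hour harvest.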